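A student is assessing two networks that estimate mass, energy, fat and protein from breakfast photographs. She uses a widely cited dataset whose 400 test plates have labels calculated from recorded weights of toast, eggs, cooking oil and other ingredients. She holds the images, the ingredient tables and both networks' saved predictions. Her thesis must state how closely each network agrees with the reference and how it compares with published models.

A hasty score would blame the networks for any mistakes made in recording the breakfasts.

Question 1. How much could one wrong entry matter?

Answer. When k of n labels are overstated by a large amount E, mean absolute error (MAE) increases by about kE/n, and residual standard deviation s becomes about sqrt(s² + kE²/n). Imagine one oil weight that is 4,000 g too high. Mass MAE rises by about 10 g, while a standard deviation of 40 g becomes roughly 200 g. The agreement limits widen fivefold, and the networks appear to underestimate. Fat and energy suffer too, but protein escapes because oil supplies none.

Question 2. What should she do before opening the predictions?

Answer. She should audit the labels, however respected the dataset. First, she tabulates the quartiles, standard deviation and extremes of each target in each split, seeking impossible breakfasts and accepting ordinary skew. Second, she checks every ingredient against its usual serving and adds the ingredients to see whether they match the stated totals. This catches corrupt weights behind plausible plate masses. Third, she studies the photographs of suspect plates. A weight is corrected only on independent evidence, such as a plainly shifted decimal point, after which she recomputes mass and all nutrients. She keeps authentic big breakfasts, excludes irreparable records from the corrected set and logs every change.

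Question 3. What belongs in the thesis?

Answer. She scores the same predictions against the original labels, for comparison with published models, and the corrected labels, for a fairer measure of accuracy. Defining d as prediction minus reference, she reports MAE = mean(|d|), percentage error = 100 × MAE / mean(reference), and Bland–Altman limits = mean(d) ± 1.96 × SD(d). She recalculates the reference mean for each set and states the numbers corrected and excluded. A clean audit would make one evaluation sufficient.

She then examines isolated points on the Bland–Altman plots and plates that both networks miss. These could have unlisted ingredients or just be difficult, so poor prediction alone cannot justify dropping them.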